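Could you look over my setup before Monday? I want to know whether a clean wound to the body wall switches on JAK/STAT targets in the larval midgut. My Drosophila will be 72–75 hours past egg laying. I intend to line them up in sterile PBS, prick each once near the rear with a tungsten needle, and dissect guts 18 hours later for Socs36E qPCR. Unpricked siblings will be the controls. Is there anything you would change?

Prick them under mineral oil. In PBS, body pressure regularly forces gut and fat body out of the hole, even with good technique, which would spoil your midgut samples. Submerge the larvae in 50 µL of oil on stacked parafilm and pierce the flank of abdominal segment 7 or 8. Leave them in that oil on ice for ten minutes before returning them to food, and give the unpricked siblings the same oil and chilling. This advice comes from unquantified bench experience, so rehearse once, counting protruding organs after the ice and survivors a day later.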